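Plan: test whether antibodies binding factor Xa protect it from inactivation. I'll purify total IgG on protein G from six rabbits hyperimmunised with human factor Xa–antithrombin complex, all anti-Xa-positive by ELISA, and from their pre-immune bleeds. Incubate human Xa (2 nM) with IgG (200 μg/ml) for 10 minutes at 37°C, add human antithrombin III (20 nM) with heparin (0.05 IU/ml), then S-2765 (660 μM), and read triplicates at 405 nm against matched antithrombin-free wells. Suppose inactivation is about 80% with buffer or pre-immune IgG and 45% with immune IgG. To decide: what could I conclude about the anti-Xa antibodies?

Start with what the rabbits see. The immunogen contains human antithrombin as well as Xa, so they will almost certainly make antibodies to both, and perhaps to complex-specific epitopes. Your ELISA confirms only the anti-Xa population. Protein G leaves most other serum proteins behind, but carries all these IgG specificities into your assay.

During preincubation, anti-Xa binds the enzyme while anti-antithrombin remains free. When antithrombin arrives, those antibodies can block its reactive loop or heparin site, or aggregate it. Is there enough to matter? Your IgG is about 1.3 µM, so even a rough 1% directed against antithrombin supplies 27 nM binding sites against 20 nM inhibitor. Assuming first-order kinetics, going from 80% to 45% inactivation needs only about a 63% loss of effective antithrombin. That is quite plausible after hyperimmunisation.

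Surviving Xa then cleaves S-2765, giving the same colour whichever protein the antibodies bound. Antithrombin-free wells correct for direct effects on Xa activity, but cannot reveal antithrombin neutralisation, and pre-immune IgG lacks both populations.

You could therefore conclude that immune IgG impairs Xa inactivation, but not that the anti-Xa antibodies are responsible. Deplete the IgG on immobilised antithrombin, affinity-purify it on Xa, and confirm that antithrombin binding is gone. Then repeat the assay, also substituting thrombin and its own substrate to detect residual antithrombin neutralisation. Protection that follows the anti-Xa fraction and leaves thrombin inhibition intact would support your hypothesis.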